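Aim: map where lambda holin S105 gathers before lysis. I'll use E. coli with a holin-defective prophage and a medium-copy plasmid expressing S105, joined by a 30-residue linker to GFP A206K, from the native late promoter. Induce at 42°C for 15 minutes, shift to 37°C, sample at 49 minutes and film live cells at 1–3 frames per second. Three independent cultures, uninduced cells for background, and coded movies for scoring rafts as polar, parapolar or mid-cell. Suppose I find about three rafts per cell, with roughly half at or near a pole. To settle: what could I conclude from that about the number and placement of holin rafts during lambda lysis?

Since GFP is more than twice the mass of S105, the first question is whether the foci belong to the holin or the tag. To invent them, GFP would have to drive assembly or send misfolded fusion into polar aggregates. A206K largely removes GFP's dimerisation, the long linker eases crowding, and native holin oligomerises and makes a few large lesions on its own. The tag could shift timing or raft size, but is unlikely to create the pattern. Your movies can support this, because real rafts should emerge abruptly from mobile membrane fluorescence shortly before lysis, whereas aggregates would accumulate gradually. Also confirm that the fusion restores lysis on roughly the untagged schedule.

Plasmid dosage is a modest concern. The native late promoter keeps expression tied to the prophage programme, and because holin triggers at a critical concentration, extra copies should mainly change when rafts form.

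Geometry matters if you want to claim a polar preference. In a cell roughly 3 by 1 micrometres, the caps already make up about a third of the surface, and parapolar zones could bring that to half. Compare your counts with the area of each scoring zone.

You could reasonably conclude that holin gathers into a few discrete rafts, about three resolvable ones per cell under these conditions, commonly at or near poles but also along the sides. That is probably a fair picture of native S105. It would not by itself establish polar targeting, or that every raft becomes a hole.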